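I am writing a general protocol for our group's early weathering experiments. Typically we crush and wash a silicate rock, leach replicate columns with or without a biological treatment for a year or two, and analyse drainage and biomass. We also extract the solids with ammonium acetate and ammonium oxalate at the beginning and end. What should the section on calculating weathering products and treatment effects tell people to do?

Have it require untreated controls leached as long as the treated columns, and explain why. Crushed rock tends to lose extractability as it weathers, probably as fresh surfaces and fines dissolve, and washing does not reliably prevent this. End minus beginning can consequently be negative, particularly for basalt, and does not measure secondary phases.

The protocol should give these instructions.

1. Use one extraction procedure throughout, subtract reagent blanks and scale to column dry mass.

2. Report beginning and end values as operational pools, meaning the amounts each reagent extracts.

3. Express treatment effects as treated minus leached control, with replicate uncertainty, and identify them as relative effects.

4. State minimum element release as drainage export minus inputs plus biomass uptake. Keep extraction differences out of that sum.

5. Inspect early drainage for a pulse suggesting loss of reactive material.

6. Claim secondary phases only with independent support from element ratios and grain surfaces. Otherwise, mark their formation as unresolved, since even the final extracts include primary material.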